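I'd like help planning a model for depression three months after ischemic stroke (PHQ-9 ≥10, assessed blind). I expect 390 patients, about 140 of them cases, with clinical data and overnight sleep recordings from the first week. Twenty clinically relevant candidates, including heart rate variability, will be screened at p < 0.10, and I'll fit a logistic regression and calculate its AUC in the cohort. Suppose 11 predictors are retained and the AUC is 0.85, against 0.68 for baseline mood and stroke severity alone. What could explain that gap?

Logistic regression and its usual fit statistics were developed for prespecified predictors, independent observations and plenty of outcomes per coefficient. This cohort supplies independent patients, but the same data will select, fit and assess the model. All 20 candidates therefore count, giving seven cases per candidate, and some of the apparent AUC will reflect chance patterns.

The question is whether that optimism could approach 0.17. An AUC of 0.68 corresponds to a squared standardised separation between groups of about 0.44, and 0.85 to about 2.15. Each useless predictor adds roughly 1/140 + 1/250, or 0.011, so even 18 useless additions would contribute only around 0.2 to 0.3. That would lift the baseline AUC to roughly 0.72, far short of 0.85. Screening cannot extract much more chance fit than including every candidate would. Starting from 0.85, a rough allowance for optimism is 0.02 to 0.04, while the two-predictor model should lose very little. This assumes about one coefficient per candidate, without extensive searching through cut-points and interactions.

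The comparison also relies on predictors being distinct from the outcome. The PHQ-9 asks about sleep and fatigue, so persistent sleep disturbance could raise scores without changing mood. However, these are only two of nine items, and baseline mood probably captures some of the same complaints. Overlap could contribute, but it would affect the interpretation of the prediction without making it spurious.

The likeliest explanation is that the added clinical and sleep variables carry real prognostic information, with modest inflation from overfitting. An AUC of roughly 0.81 to 0.83 in similar new patients is a reasonable expectation, leaving most of the gap intact. Bootstrapping the whole procedure, including screening, would quantify the correction. Crediting the gain specifically to sleep or heart rate variability would require comparison with a model containing all the clinical predictors.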